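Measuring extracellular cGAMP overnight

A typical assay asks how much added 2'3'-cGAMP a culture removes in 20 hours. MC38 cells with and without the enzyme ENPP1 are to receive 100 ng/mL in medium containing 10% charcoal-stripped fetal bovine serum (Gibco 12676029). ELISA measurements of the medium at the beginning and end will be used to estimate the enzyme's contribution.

The common first instinct is to shield cGAMP from serum with an inhibitor, but this silences the enzyme under study. In this particular serum, cGAMP persists overnight on MC38 cells unless they express active ENPP1. Test each lot by running the incubation without cells or inhibitor, in replicate, with and without serum. If any losses lie within replicate variation, use the lot unprotected. Where ENPP1 is absent or blocked, start with a dilution factor equal to the input concentration divided by the ELISA midpoint. Where it is active, include less diluted samples too.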